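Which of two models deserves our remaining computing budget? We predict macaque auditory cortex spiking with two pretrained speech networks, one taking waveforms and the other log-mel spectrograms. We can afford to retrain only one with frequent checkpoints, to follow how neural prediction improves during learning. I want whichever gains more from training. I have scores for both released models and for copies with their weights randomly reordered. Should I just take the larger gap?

Ranking those gaps could select the model that is most easily damaged. Reordering trained weights can remove sound information that would survive at the start of training, and your retraining run will never pass through that reordered state.

Instantiate both architectures with their default initialization over several seeds, which requires no network training. Preserve fixed preprocessing, but import no learned weights or normalization statistics. Score them, then split each gap:

trained − reordered = (trained − fresh) + (fresh − reordered).

Spend your budget according to the first term. The second reflects your choice of control. Little is known about how it varies between architectures, so don't assume it cancels.

Before deciding, fit the same lagged regression to each model's own input. Early fresh layers should roughly match it. If they are much worse, inspect them for saturated or inactive units.

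Also plot the better of a cochleagram and a log-mel baseline, chosen on validation data. The fresh waveform model may legitimately fall below it. That model will probably gain more, although part of its gain may just be learning something like a spectrogram.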